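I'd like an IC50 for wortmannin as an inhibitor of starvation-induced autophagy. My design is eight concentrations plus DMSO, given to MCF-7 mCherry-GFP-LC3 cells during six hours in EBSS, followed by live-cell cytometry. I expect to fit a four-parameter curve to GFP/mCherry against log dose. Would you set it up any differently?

Your ratio may leave little to fit. Starving these cells for six hours removes nearly as much red signal as green, and I suspect the red is being degraded. Because labs disagree about this fall, first compare both channels, fed and starved, with and without bafilomycin A1. Keep your design if red holds. If it falls, flattens the ratio and is protected by bafilomycin, duplicate the titration in mCherry-GFP cells lacking LC3, which makes a sensible correction. Normalise each mean to starved DMSO, then compute 1 − (LC3/no-LC3) per colour. Inhibition gives negative scores. Fit each colour's curve and report both IC50s.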